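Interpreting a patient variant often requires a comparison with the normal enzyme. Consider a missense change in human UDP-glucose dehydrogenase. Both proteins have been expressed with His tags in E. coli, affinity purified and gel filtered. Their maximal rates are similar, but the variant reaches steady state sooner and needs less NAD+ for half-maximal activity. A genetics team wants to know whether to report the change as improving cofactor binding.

A hasty report would credit the mutation with better cofactor binding when the proteins may simply carry different amounts of inhibitor. Wild-type enzyme from E. coli retains UDP-4-keto-xylose through salt washes, dialysis and gel filtration. This ligand creates a lag and can raise the apparent NAD+ Km by an order of magnitude with little effect on maximal rate. A variant that retains less would look improved.

Both proteins must therefore be stripped. Bind each to cobalt resin, perform the usual washes, and run glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the nucleotide peak at 260 nm has passed. Check first that the variant tolerates this pH. Elute with imidazole and dialyze.

Verify each preparation separately by scanning an aliquot at about 7 mg/mL, boiling for one minute, cooling, centrifuging and scanning the supernatant. With 1 cm absorbances, nucleotide per subunit equals (supernatant A262/9,820) divided by [(original A280 − supernatant A280)/50,600]. Once both ratios approach zero and the wild-type lag has disappeared, repeat the saturation curves. Only differences that persist support a change in cofactor kinetics.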